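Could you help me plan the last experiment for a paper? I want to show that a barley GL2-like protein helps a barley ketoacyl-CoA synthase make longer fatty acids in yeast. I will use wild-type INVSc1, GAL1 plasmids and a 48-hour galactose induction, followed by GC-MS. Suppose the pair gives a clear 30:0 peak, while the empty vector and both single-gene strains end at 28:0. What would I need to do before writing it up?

Profiles like these arise as the yeast's elongase and the introduced proteins lengthen fatty acids two carbons at a time. The host supplies chains up to 28:0, and the single-gene strains show what each plant protein adds by itself.

Expression conditions become a concern when a pair makes nothing longer than its controls. Maize ZmKCS6 with GL2, for example, stops at 28:0 after 48 hours under GAL1, although it reaches 30:0 under GPD after 72 hours in glucose. In the case you describe, however, 30:0 is already present in the pair and absent from every control. Your conditions would have revealed extension, so there would be no reason to reclone.

Match the peak's retention time and mass spectrum to an authentic standard. Add a trace of that standard to spare control extracts to show that you would have seen it there. Use independent transformants as usual, and present amounts separately from chain lengths. Then keep GAL1 and the 48-hour harvest, and report that the barley pair extends fatty acids to 30:0 in yeast.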